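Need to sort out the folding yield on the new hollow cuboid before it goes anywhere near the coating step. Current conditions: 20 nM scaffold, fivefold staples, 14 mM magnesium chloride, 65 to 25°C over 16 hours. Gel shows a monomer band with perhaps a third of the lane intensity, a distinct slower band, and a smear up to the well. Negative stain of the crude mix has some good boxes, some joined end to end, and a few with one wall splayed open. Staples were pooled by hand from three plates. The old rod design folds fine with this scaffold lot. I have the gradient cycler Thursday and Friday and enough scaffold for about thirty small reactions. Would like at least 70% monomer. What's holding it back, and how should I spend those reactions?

My best bet is blunt-end stacking, which would explain the end-to-end boxes, slower band and some of the smear. The splayed walls suggest a smaller problem: missing staples, too little magnesium or a weak seam.

1. Before Thursday, repool the staples, keeping core, seam and helix-end staples separate. Check the seam wells against the design.
2. On Thursday, use twelve reactions on your existing ramp. Test the fresh pool with and without end staples at 10, 12, 14, 17 and 20 mM magnesium, plus the old pool and a tenfold seam staple condition at 14 mM. Losing the slower band without end staples confirms stacking, while improvement from repooling alone implicates pipetting.
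3. On Friday, give the best mix 15 minutes at 65°C, then hold eight reactions overnight across 46 to 58°C. Add one on the original ramp if another cycler is free.
4. Keep the remainder for repeats and TEM, since open boxes can run with the monomer. Include the well when quantifying lanes.

If omitting end staples frays the boxes, reorder them with four or five thymine overhangs. If the same wall keeps opening, redesign that seam with longer binding domains. Should you stall near 60%, gel or glycerol gradient purification will get you past 70% purity, whereas PEG precipitation keeps the dimers.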